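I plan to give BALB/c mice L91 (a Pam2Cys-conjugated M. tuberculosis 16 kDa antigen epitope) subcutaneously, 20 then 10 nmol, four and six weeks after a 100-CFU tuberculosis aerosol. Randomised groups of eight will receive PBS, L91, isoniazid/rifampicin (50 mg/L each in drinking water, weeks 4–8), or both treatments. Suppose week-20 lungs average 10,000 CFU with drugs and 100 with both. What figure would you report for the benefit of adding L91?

The comparison that measures the benefit of adding L91 is drugs plus L91 against drugs alone, and you have randomised exactly those groups. The PBS and L91-only arms help you interpret it, but they don't enter the calculation.

One thing to consider is that Pam2Cys is a TLR2 agonist, so some of the effect could come from innate stimulation that an irrelevant lipopeptide would also provide. That is plausible, and a difference at week 20 doesn't exclude it, since extra killing early on could leave a lasting gap. However, the lipid is part of L91. Even if it accounted for the whole effect, the benefit of adding L91 would be the same size. You would need a lipidated irrelevant peptide control only to claim that protection depends on the mycobacterial epitope.

The other consideration is whether a count as low as 100 CFU can be measured reliably. Drug carryover onto the plates is not credible twelve weeks after withdrawal. Sampling matters a little more: plating a tenth of a whole-lung homogenate would give about ten colonies, so plate a generous fraction undiluted and state the detection limit. Counting noise at that level is roughly 30% per mouse, far too small to explain a hundredfold gap.

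I would report a 2 log10 reduction in lung CFU at week 20 relative to isoniazid/rifampicin alone, which is a 100-fold or 99% lower burden. Give the confidence interval from the individual log-transformed counts, and check that your averages are geometric means if you quote the difference in mean log CFU. Describe it as the added benefit of L91 on this four-week drug regimen, measured twelve weeks after treatment ended.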